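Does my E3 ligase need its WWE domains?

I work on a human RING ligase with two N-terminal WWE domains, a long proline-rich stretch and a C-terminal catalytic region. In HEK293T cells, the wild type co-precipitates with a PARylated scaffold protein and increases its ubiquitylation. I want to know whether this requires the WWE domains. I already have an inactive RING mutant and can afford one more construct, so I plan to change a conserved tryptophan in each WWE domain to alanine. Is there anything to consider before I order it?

Spend the money on a deletion of both WWE domains. Find where the second fold ends in the annotation or predicted structure, cut there, and keep everything downstream, including the whole proline-rich stretch.

Your substitutions would leave two damaged domains attached. These may misfold or obstruct the rest of the ligase, so the mutant could fail even if the enzyme works without them. Trimming down to the catalytic region can give the same false answer, because the linker may contribute to binding.

Run the deletion beside wild type, empty vector and your RING mutant. The last two reveal background from endogenous ligases. Measure binding by co-immunoprecipitation, and measure modification separately by pulling down tagged ubiquitin and blotting for the scaffold.

If both survive at comparable expression, the domains are dispensable for this substrate under your conditions. If either disappears, try other boundaries and check self-ubiquitylation before claiming a requirement.

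Evidence on how often point mutants mislead is thin, so compare yours later if you can. Should it fail while the deletion works, trust the deletion on necessity.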